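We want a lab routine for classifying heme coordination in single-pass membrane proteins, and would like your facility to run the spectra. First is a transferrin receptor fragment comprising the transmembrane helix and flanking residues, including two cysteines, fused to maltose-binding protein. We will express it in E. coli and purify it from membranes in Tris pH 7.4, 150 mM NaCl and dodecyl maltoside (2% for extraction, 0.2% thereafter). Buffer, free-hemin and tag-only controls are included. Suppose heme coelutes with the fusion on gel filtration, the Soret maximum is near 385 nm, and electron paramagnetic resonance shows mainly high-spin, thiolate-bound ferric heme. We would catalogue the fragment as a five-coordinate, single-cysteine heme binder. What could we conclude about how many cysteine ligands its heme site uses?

A Soret maximum near 385 nm and a high-spin thiolate signal would together support five-coordinate ferric heme with one cysteine ligand. Hemin can partition into micelles, coelute with protein and absorb in this region, but the controls and the thiolate signature address that concern. The question is whether the purified sample preserves the site that would form in a membrane.

Two cysteine ligands must approach opposite faces of the heme. Two cysteines on one short helical fragment may be unable to do so, whereas two neighboring helices could each supply one. Transferrin receptor is a dimer, and this fragment lacks the ectodomain that helps hold it together, so its association could depend strongly on detergent.

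Dodecyl maltoside at 0.2% is about 4 mM, against a critical micelle concentration near 0.17 mM. At roughly 130 molecules per micelle, that gives 30 µM micelles, and extraction gives about 300 µM. If the fusion is at 10 µM, micelles outnumber it threefold even in the final buffer, and weakly associating helices could mostly separate. A heme originally shared between two cysteines could then remain on one, producing exactly the proposed spectra. Concentrating the sample for electron paramagnetic resonance need not reverse this, because micelles can concentrate with the protein.

None of the controls would expose that separation, and gel filtration alone would be ambiguous because the tag and micelle dominate the particle's size. You could therefore conclude that most bound heme has one cysteine ligand in this preparation, while the membrane site could use either one or two. As a routine, the method risks systematically misclassifying sites shared between helices.

Before cataloguing the fragment, I would repeat the spectra after reconstituting it into liposomes with many copies per vesicle, keeping heme at or below one per two chains so that excess heme does not favor singly ligated complexes. A low-spin signal with a split Soret near 375 and 450 nm would indicate two thiolates, while an unchanged spectrum would make the single-cysteine entry defensible.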